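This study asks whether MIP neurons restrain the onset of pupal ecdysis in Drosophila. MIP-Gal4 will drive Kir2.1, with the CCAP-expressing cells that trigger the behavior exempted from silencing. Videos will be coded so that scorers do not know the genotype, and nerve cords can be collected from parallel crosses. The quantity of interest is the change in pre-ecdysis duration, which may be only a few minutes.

**Primary genotype.** The main analysis will use Pburs-Gal80, with Burs-Gal80 as confirmation. CCAP-Gal80 will be secondary because, despite its name, it incompletely represses MIP-Gal4 in the trigger neurons of abdominal neuromeres 1–4. Those neurons also express bursicon, and both bursicon lines repress the driver there. Residual silencing could conceal a small acceleration, though the size of any such bias is unknown.

**Validation.** Because support for this choice is qualitative and larval, each line will be checked at pupal ecdysis with MIP-Gal4 and UAS-mCD8-GFP. We will tabulate GFP in CCAP-immunoreactive cells by neuromere. A line qualifies if the trigger neurons lack GFP while the intended targets retain it.

**Outcome.** Duration equals ecdysis onset time minus pre-ecdysis onset time. Each Gal80 group will be compared with parental controls and animals lacking Gal80. Animals that never switch will be reported as such.

**Interpretation.** Completing ecdysis will not count as proof of full protection. Disagreement between lines may reflect leakage or coverage, since bursicon lines should leave the CCAP/MIP cells in neuromeres 8–9 silenced.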